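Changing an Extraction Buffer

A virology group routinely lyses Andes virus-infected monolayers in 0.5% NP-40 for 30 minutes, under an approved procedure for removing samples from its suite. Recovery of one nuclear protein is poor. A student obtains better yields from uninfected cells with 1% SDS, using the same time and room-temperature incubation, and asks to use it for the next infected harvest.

A stronger detergent does not inherit a weaker one's clearance. Expect unheated 1% SDS to leave these cells infectious, whatever it does to virus in suspension. The reason remains unknown. The group should keep NP-40 while assessing any replacement, preferably one that includes heating. That assessment uses infected cells at the highest ratio of cells to buffer, followed by detergent removal, at least 7–9 days of culture on fresh cells, and immunostained plaque assay of the medium. Recovery and spike controls must be positive, and all treated samples negative, before approval is sought.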